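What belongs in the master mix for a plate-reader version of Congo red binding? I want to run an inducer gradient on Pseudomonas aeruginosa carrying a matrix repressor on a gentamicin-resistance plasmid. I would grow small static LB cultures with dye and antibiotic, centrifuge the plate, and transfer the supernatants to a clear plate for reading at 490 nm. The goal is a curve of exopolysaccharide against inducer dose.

Use Lennox LB with 40 µg/mL Congo red and no gentamicin, then add inducer to each well. Gentamicin precipitates this dye in LB. The evidence is informal laboratory experience rather than a side-by-side trial, but you should design around it. A plate spin collects insoluble dye along with the cells, and the reader cannot tell why the transferred liquid has lost color. Your curve could then show apparent binding even where the repressor has shut production down.

Keep the antibiotic in your maintenance cultures only. Include wells of bacteria-free dye medium (M) and dye-free wild type (B), both without gentamicin, and transfer equal volumes so that path lengths match. For a sample reading S, percent binding is 100 × [M − (S − B)] / M.

Unselected cells can lose the plasmid, so a flat curve alone would not show that the repressor is inactive. Plate endpoint samples on agar with and without gentamicin. Similar counts mean that the marker stayed and you can fit the curve, while much lower selective counts call for trying a shorter incubation first.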